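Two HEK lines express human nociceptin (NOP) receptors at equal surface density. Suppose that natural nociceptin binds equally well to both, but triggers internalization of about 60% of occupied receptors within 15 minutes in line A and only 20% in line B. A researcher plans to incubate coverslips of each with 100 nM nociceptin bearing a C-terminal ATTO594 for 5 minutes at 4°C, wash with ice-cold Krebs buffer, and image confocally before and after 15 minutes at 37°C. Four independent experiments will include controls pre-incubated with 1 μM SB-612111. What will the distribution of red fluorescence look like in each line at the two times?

The internalization figures describe natural nociceptin, so the first question is whether the labelled peptide will behave the same way. Nociceptin activates its receptor through the N-terminal Phe-Gly-Gly-Phe sequence, which enters deep into the binding pocket. A C-terminal dye sits at the opposite end of this 17-residue peptide, so the conjugate should remain a high-affinity agonist. Any modest loss of affinity would matter little at 100 nM, which is far above the roughly nanomolar concentration needed for binding.

At 4°C the peptide can bind, but endocytosis is essentially stopped. Equal receptor density and affinity should therefore give equal surface labelling. Washing removes free peptide, and warming lets the occupied receptors carry their bound label into endosomes. Some peptide will dissociate at 37°C, so the fluorescence fractions need not match the receptor percentages exactly, but this should not erase a threefold difference in uptake. SB-612111 blocks the binding site, so those controls should show little fluorescence at either time.

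**Before warming, both lines will show similarly bright red outlines at the plasma membrane, with dark interiors. After 15 minutes at 37°C, line A will show prominent intracellular puncta, containing roughly 60% of the label, and a much fainter outline. Line B will keep most of its label, roughly 80%, at the surface, with fewer or dimmer puncta.**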